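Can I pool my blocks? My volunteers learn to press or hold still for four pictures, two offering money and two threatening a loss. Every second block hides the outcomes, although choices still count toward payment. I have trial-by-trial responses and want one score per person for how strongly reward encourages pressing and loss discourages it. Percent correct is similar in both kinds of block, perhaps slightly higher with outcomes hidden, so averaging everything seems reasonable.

Keep them separate, and expect a larger Pavlovian bias with outcomes hidden, possibly by around 40%. Pressing tends to fall mainly for loss cues. That hurts go-to-avoid and helps nogo-to-avoid, so the changes largely cancel in percent correct while adding together in the bias.

For each person and block, calculate the four accuracies, then:

bias = (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win)

Test the difference with a mixed model, accuracy ~ action × valence × block type × centered block number. Code nogo, avoid and hidden as +0.5 and their opposites as −0.5. A positive action × valence × block type coefficient means more bias without feedback. Keep its participant random slope if you can estimate it.

Look at all four conditions before explaining the result. People may feel less control when they cannot see consequences. They may also just become cautious, which inflates the score if go-to-win stays near ceiling.

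Evidence for the size of the increase is thin, so see whether yours survives a trial-level logistic fit.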